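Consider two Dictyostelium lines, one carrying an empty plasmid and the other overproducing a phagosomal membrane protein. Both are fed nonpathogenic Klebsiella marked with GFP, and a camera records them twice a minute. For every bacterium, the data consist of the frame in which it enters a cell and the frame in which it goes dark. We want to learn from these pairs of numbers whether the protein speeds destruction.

Let the control's typical destruction time be T, and suppose the protein removes a fraction f of it. With half-minute sampling, the difference spans 2fT frames when T is in minutes.

Conventional sparse cultures have T near four minutes. A hypothetical 20% reduction then spans under two frames, comparable to the uncertainty in marking the two endpoints. At T = 17 minutes, the same fraction spans nearly seven. The design should therefore begin by increasing T.

Growth to 2–5 × 10⁶ cells/mL can do this without obviously harming uptake. That fact is empirical, lacks an established mechanism, and rests on one strain pairing. Hence we calibrate the control at 0.7, 2, 3.5 and 5 × 10⁶/mL, fixing in advance the lowest density with a 15–20 minute median and normal motility and feeding.

Since T depends on density, unequal densities can imitate a protein effect. A culture with doubling time d multiplies by 2^(t/d) in time t, so each line is seeded at the common target divided by its own factor. Reaching 2 × 10⁶/mL in two doublings requires 5 × 10⁵/mL.

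We wash amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol and use one amoeba per three settled bacteria. Darkness must mean destruction, so each 30-second time point in the two-hour recording includes five planes 3 µm apart.

Some tracks end while still fluorescent. These are censored in Kaplan–Meier curves starting at engulfment. The area over 0–75 minutes is the mean fluorescent lifetime within that window, so 100 × control area / test area exceeds 100 when destruction accelerates.

Bacteria filmed together share conditions, making experiments the replicates. We plan eight, each with both lines and about 30 bacteria per line.

Finally, the argument requires persistently slow controls, similar phagocytosis and macropinocytosis, and differences unrelated to harvest counts. Because f may itself vary with density, the conclusion belongs to dense cultures.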